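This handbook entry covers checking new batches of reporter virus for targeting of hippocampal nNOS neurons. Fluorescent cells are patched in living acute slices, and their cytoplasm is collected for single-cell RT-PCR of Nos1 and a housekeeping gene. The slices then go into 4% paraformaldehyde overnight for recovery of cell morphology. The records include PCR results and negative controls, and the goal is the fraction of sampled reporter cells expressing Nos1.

Keep the routine protocol. Brief 1% fixation is useful when 4% paraformaldehyde would hide nNOS from an antibody, but these samples are harvested before any fixative touches them.

1. Confirm that negative controls are blank, because contamination inflates the count.
2. Retain only cells with housekeeping signal, because failed harvests mimic negative cells.
3. Compute 100 × Nos1-positive retained cells / all retained cells per mouse, because animals are the replicates.
4. Fix the slices as usual, because this preserves morphology and cannot affect RNA already collected.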